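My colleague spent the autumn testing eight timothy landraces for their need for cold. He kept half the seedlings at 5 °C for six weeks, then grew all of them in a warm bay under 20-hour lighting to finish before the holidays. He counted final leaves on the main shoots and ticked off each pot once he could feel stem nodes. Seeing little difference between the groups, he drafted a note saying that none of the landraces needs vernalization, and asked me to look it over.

Timothy frequently ends up with a similar leaf count whether or not it was chilled, even where cold decides how soon it heads or whether it heads at all. His counts therefore leave the requirement undetermined. The lighting is the other major problem, because northern types that need cold at 16 hours can flower without it at 20. Nor do the nodes help, as unchilled northern plants often build stems that remain vegetative at the tip.

I recommend a new run with known northern and southern accessions alongside the landraces. He should hold vegetative plants in short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks, staggering entry so that they share one transfer date. They should then grow at 15–20 °C under 16-hour days. The 20-hour bay can serve as an additional treatment to reveal whether long days substitute for chilling.

Over roughly 100 days, he should note when each plant heads and what fraction do so, explicitly reporting those that never do. He should class each tiller as vegetative, elongating (palpable nodes but a vegetative apex) or generative, and dissect unclear cases. The generative percentage needs working out once for main tillers and once for side tillers, because the main ones are satisfied by less cold.

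A landrace is then unresponsive if it heads as fast and as fully without chilling, facultative if chilling gives earlier or more heading, and cold-requiring if heads appear only after chilling. Each label must carry its photoperiod. Saturation lies where extra weeks no longer improve heading date or either percentage. Any landrace that produces no heads needs retesting under longer days.

Before circulating the note, he should verify that the references behave as expected and obtain the same classification in a second run. Support for this protocol is modest and comes from greenhouses, heading can shift between runs, and a landrace's origin cannot stand in for testing it.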